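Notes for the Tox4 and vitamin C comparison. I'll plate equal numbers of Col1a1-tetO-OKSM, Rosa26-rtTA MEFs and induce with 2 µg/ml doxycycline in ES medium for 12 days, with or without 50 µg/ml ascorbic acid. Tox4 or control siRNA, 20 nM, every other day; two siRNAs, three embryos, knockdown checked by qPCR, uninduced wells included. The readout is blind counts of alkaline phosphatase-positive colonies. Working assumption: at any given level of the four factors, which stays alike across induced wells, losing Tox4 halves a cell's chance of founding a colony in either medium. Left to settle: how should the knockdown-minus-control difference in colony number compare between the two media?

Consider one of your fibroblasts after doxycycline arrives. It makes the four factors, divides, and has a small chance of founding an alkaline phosphatase-positive colony. With ascorbate, its iron-dependent histone and DNA demethylases work more effectively, and that chance generally rises. Losing Tox4 then halves whichever chance it has.

One concern is that knockdown might simply weaken rtTA-driven expression, so that the cell experiences less OKSM. That would need a difference in factor levels between wells, which your assumption excludes. Uninduced wells would not test this, but it cannot explain the effect in the case you describe.

The cell's exposure also fluctuates. Ascorbate oxidizes over hours in warm medium, and siRNA is diluted as the cell divides. Repeating transfection every other day should sustain knockdown, and control cells undergo the same handling. Ascorbate pulses from ordinary fresh feeds are usually enough to help reprogramming, so decay is more likely to trim the benefit than abolish it. This presumes your base medium is free of ascorbate, which serum replacement often contains.

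By day 12, the cell's descendants must still form a separately countable colony. Merging would undercount the fullest wells, the vitamin C controls, and compress their difference. It would take heavy crowding to erase a severalfold increase, and you would see that on the plate.

You should expect a more negative knockdown-minus-control difference with vitamin C, in proportion to how much it raises the control count. In each medium, the difference is minus half that count. For illustration, 40 falling to 20 without vitamin C and 200 falling to 100 with it give differences of −20 and −100, although both ratios are 0.5. That larger gap would not show a special interaction between Tox4 and vitamin C, so compare the ratios, using a log-link count model blocked by embryo.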